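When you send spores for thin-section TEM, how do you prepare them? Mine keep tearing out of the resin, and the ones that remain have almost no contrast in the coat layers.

Tearing usually means incomplete infiltration, so I'd use a low-viscosity resin such as Spurr's and infiltrate over several days. Weak coat contrast usually calls for stronger osmium treatment and en bloc staining.

Fix clean spores overnight at 4 °C in 2.5% glutaraldehyde and 2% formaldehyde in 0.1 M cacodylate, pH 7.2. Rinse, disperse in 2% agarose and cut cubes under 1 mm, since packed pellets infiltrate badly. Postfix for two hours in 1 to 2% osmium tetroxide with 1.5% potassium ferrocyanide, working in the hood. Wash thoroughly in water and stain overnight in 1% aqueous uranyl acetate.

Dehydrate through graded ethanol, finishing with three dry absolute changes and two of acetone. Rotate in 25, 50 and 75% resin for 8 to 12 hours each, then give three changes of pure resin over two days. Cure at 60 °C for 48 hours. Cut 70 nm sections slowly with a diamond knife, collect on Formvar-coated grids, and stain with uranyl acetate for ten minutes and lead citrate for three.

Try restaining your existing grids first, as that may rescue the contrast. If the coats remain faint, add an hour in 0.5% tannic acid after osmium, rinsing between them. Ruthenium red in the fixatives helps if you need the crust or exosporium. Dormant cores often section poorly even in good preparations, so judge success by the coat.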